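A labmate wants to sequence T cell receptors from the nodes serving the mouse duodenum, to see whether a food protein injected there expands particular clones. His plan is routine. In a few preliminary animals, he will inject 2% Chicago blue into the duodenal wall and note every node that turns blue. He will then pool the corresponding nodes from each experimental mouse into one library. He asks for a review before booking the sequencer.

The mapping step needs to change, because it determines which cells get sequenced. Chicago blue, like Evans blue, spreads too extensively along mouse intestine, lymphatics and nodes to identify those serving one segment. Only one or two nodes drain a segment, and these are the ones that respond to antigen placed there. Pooling everything blue would dilute the expanded clones with cells from uninvolved nodes.

He should map with AMI black Chinese calligraphy ink, which remains local and enters the draining node within seconds. Another black ink is not a safe substitute, as Pelikan India ink produces no visible drainage. The basis is modest, being one product against another judged by appearance, but it is enough to choose the bottle.

The preliminary animals should undergo non-recovery surgery, since the ink's toxicity and persistence are not established. He should anesthetize them with isoflurane and give subcutaneous buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg). After shaving and sterilizing the skin, he should open at most 3 cm of the midline and arrange the bowel and nodes on a moist cloth, wetting them again every 2–5 minutes.

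Working at 6× under a surgical microscope, he should hold the duodenum lightly at the planned antigen site, insert a 29G needle horizontally with the bevel upward, and place 10 µl of neat ink under the serosa. A small pocket confirms the depth, and its absence means injecting again. He should then follow the lymphatics and photograph at 1 minute.

If no clear map appears, 10 µl in the ileal subserosa serves as a check. The deposit should stay compact and, within a minute, blacken only the most caecal of the four similar-sized mesenteric nodes in the string. Spreading or absent drainage from a good pocket means changing the dilution or product.

With the photographs as his guide, he should dissect the matching one or two nodes from each experimental mouse and prepare a separate library from each.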